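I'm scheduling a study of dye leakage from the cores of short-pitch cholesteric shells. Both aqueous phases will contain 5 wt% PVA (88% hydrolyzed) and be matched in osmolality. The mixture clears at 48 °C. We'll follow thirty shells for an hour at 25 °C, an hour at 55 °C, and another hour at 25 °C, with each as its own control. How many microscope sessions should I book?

Osmotic swelling often spoils leakage measurements, but you have matched the two solutions. Before counting sessions, notice that your design needs the same thin films to last through a loss and recovery of molecular order. An adsorbed layer can sit differently on the two states of a liquid, so surviving the outward change doesn't guarantee surviving the return.

For you, the return falls between the second and third hours. One untested idea is that the PVA's acetate groups sink into the isotropic liquid and are then pushed out, uncovering parts of the surface. You would lose your final measurements, and might mistake escaped dye for a lasting rise in permeability.

Shells made with 5 wt% of 80–89% hydrolyzed PVA can look sound while hot, yet break within seconds of turning cholesteric again. More sessions won't fix that. Put 5 wt% of a 99+% grade (85–124 kg/mol) in both phases, dissolving it at 90–95 °C, and rematch the osmolality. This grade preserves shells and holds their surface alignment unchanged up to clearing. Since few mixtures have been examined, book one pilot first, film the cooling and count survivors. Then book three sessions with independent batches, adding more if their scatter requires it.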